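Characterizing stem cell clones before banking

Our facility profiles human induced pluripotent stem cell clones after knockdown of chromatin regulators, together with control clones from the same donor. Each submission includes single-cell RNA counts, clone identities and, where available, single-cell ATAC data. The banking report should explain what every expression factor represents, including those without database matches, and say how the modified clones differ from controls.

Enrichment alone cannot classify a factor. One with weakly coexpressed genes may collect cells that each depart from baseline differently, so test it before naming or discarding it.

1. Factorize all clones jointly, with each cell's usages summing to one. Look for an increase with knockdown and a separate pluripotency factor, to avoid mistaking baseline identity for a response.

2. Take each factor's 20 leading genes and the highest 5% of cells with nonzero usage. Draw up to 100 cells 200 times and record median pairwise Pearson correlations between cells and between genes. A coherent program provides the benchmark.

3. Recalculate gene correlations in equally sampled usage bins, because a variability axis remains incoherent even in the highest bin.

4. In clones of 20 or more cells, find the median distance to the clone centroid over 30 principal components. Its Spearman correlation with median usage shows whether the factor tracks spread.

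5. Build the null, on which interpretation chiefly depends. Shuffle each of 1,500 variable genes and the factor's top 50 separately across cells. Refit 30 such datasets at the original rank, scoring every null factor for cell similarity and correlation with the real dispersions. Use P = (1 + null values at least as extreme)/(1 + null factors), testing for low similarity and high correlation.

6. Repeat the associations at matched depth and within knockdown clones, because shuffling does not rule out depth artifacts.

7. Correlate every factor's clone usage with median across-cell ATAC entropy at well-detected regulatory peaks. A positive association specific to the candidate supplies independent support.

8. Compare donors by these behaviors, because the genes involved can change.

When the tests agree, record a "signature-poor axis of transcriptional variability" with heterogeneous cells. Record quality-linked factors as technical and the rest as unresolved. Support is limited to one regulator in pancreatic cancer lines, so run every check on stem cells.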